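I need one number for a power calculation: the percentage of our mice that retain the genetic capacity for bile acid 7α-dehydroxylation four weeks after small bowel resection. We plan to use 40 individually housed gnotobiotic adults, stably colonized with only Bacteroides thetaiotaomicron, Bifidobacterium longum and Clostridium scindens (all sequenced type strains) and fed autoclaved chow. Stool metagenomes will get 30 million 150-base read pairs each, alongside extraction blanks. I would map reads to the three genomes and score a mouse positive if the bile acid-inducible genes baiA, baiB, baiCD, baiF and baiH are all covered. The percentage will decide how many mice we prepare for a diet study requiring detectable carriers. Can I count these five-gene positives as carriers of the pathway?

The first thing to check is that your five genes are not the whole pathway. The panel omits baiE, which encodes the 7α-dehydratase itself, among others. In an undefined community, reads from those five could come from organisms with partial pathways or related enzymes. Your mice, however, contain only three sequenced strains, and the C. scindens type strain carries the complete pathway, with baiE in the same operon as your markers. Detecting them therefore identifies a genome that has the rest. A mutant that lost another essential gene while keeping all five would have to displace its parent within weeks, and resection offers no evident selection for that.

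Could the other two species give a false positive? Neither has the bai operon. They may encode distantly related dehydrogenases, but paired 150-base reads mapped against all three genomes should go to their true source, and a false call would require errors at all five genes. Your blanks address contamination during extraction.

Resection might also make C. scindens too scarce to detect. Thirty million read pairs provide 9 Gb, so a genome of roughly 4 Mb gets over 20-fold coverage at 1% of reads and about twofold at 0.1%. Well below that, you could miss colonized animals, but your diet study requires detectable carriers, so those mice fall outside the number you need anyway. Likewise, genes do not prove activity, but you are asking only about genetic capacity.

Finally, individual housing prevents cage mates from reseeding one another, and 40 independent animals give a 95% interval of about 15 percentage points either way at worst, which is usable for planning.

Yes, in this defined community you can count five-gene positives as carriers and proceed as planned.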